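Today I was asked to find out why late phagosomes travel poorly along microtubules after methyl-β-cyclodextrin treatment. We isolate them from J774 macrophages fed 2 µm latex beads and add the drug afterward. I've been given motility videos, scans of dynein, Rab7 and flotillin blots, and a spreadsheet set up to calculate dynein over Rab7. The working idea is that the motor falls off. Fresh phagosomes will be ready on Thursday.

Each band reflects how many phagosomes entered the lane and how much protein stayed on each. Pulling out cholesterol changes that second quantity unevenly: about half the Rab7 and flotillin leave, while dynein stays and becomes less clustered. The spreadsheet would turn that into 1/0.5 = 2, an apparent gain, while the videos would suggest a loss. I need separate measures of amount, arrangement and function.

1. The denominator matters most. I'll treat with 0, 10, 20 and 30 mM drug for 15 minutes at 22°C, wash, and match samples by OD600 against a bead standard curve. I'll plot each protein separately, using exposures in the linear range, and confirm extraction with filipin. Other groups have had mixed results, so these plots must tell me whether our dynein really stays.

2. For arrangement, I'll immunostain and trace confocal intensity around at least 20 phagosomes per condition, with the filenames coded. Each trace's mean reports amount and should agree with the blot. A lower standard deviation at the same mean would suggest dispersal, though diffraction will hide the fine detail.

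3. For function, I'll score motile fraction and velocity, then use the optical trap to measure time above half-maximal load at matched stall forces. Poor teamwork predicts fewer movers and shorter stalls, with normal speed among those still moving. Dynein-coated beads treated alongside will reveal any direct inhibition of the motor.

4. Cyclodextrin both scatters dynein and removes Rab7, so it cannot tell me which matters. I'll also disperse clusters with purified lipophosphoglycan, verifying that cholesterol, Rab7 and dynein all remain. If transport still suffers, that supports dispersal as a cause.

I'll only write that the motor falls off if dynein per bead goes down.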